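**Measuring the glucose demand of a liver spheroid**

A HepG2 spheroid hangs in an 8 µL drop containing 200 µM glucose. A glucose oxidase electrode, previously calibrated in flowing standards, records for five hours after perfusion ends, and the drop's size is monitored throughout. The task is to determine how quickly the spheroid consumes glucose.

The current reports hydrogen peroxide, which may accumulate without perfusion and make glucose appear too high. Some instruments escape this, so examine an enzyme-free electrode and spheroid-free drops under identical conditions.

Where peroxide matters, include it in the kinetics. Subtract background, correct for evaporation with y = I·V/V0, and fit y = a·exp(−kP·t) + c·exp(−kt). Determine kP separately from peroxide decaying in an unperfused drop. The glucose amount falls as exp(−kt), and the spheroid's rate constant is approximately k − slope/(F·V0), F being Faraday's constant. Check this little-tested estimate by assaying recovered medium.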